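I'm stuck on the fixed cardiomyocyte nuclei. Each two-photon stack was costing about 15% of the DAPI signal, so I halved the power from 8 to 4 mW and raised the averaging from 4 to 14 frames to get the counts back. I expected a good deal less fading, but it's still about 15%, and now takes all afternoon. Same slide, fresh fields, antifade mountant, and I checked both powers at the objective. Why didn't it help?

It didn't help because fixed DAPI in antifade can bleach roughly in step with the signal it gives, so the same counts cost about the same fading. Two-photon excitation goes roughly as power squared, so half the power gives a quarter per frame, and 3.5 times the frames brings that back to 88%. You would expect about 13% fading, hard to distinguish from 15%. Lowering power helps when bleaching rises more steeply than signal, as it does for some dyes, but your result suggests that here it doesn't. That balance can shift with wavelength and mountant, and higher power can saturate the dye, so compare fading at matched counts again if you change those or go above 8 mW.

Go back to 8 mW and get more from each excitation. Use the highest NA objective available, non-descanned detectors and a broad emission filter covering DAPI's peak near 460 nm. Match the immersion to the mountant, and set any correction collar.

Then cut the dose. Try two frames instead of four, which should roughly halve the fading for about 30% less signal to noise. Avoid oversampling in z, since doubling an unnecessarily fine step halves the dose again, and find your fields with quick, dim scans. If the images get too noisy, try stronger staining or fresh mountant.

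If you only take one stack per field for counts or shapes, 15% is usually fine. For intensities, keep the settings and scan direction identical, and image a few fields in both z directions to see how much the fading biases your measurements.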